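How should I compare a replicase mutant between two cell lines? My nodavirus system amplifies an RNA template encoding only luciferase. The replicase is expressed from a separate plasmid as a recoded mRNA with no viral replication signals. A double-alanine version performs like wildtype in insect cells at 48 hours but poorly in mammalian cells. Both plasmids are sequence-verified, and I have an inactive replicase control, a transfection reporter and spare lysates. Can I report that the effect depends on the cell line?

First ask whether the RNA being copied carries your mutation, because that decides whether the readings can be taken at face value. When a replicon encodes its own replicase, copying errors can restore wildtype, which may take over in one host within two or three days. The permissive cells then only appear to tolerate the mutation, and you must sequence their RNA before interpreting anything.

Your amplified template encodes only luciferase. The replicase message lacks replication signals and is continually made from verified plasmid, so a rare corrected message has no way to multiply. Your signal reflects the mutant enzyme, and you can do the ordinary comparison without sequencing RNA for revertants.

1. Divide each well's luciferase value by its transfection reporter value.
2. Within each line and experiment, calculate relative activity as (mutant − inactive)/(wildtype − inactive), using those normalised values. This removes the signal from unamplified template.
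3. Check that wildtype sits well above background in both lines. If it amplifies poorly in mammalian cells, a modest general defect could look like complete failure. Report undetectable activity as an upper limit.
4. Take earlier readings and try a lower dose of replicase plasmid. A saturated insect cell assay could let a weaker enzyme reach the same plateau as wildtype.
5. Blot your spare lysates for the replicase. If the mutant protein is scarce only in mammalian cells, expression or stability may explain the difference. Bear in mind that the two cultures probably grow at different temperatures, which can affect folding.
6. Repeat on independent days, and compare the log relative activities between lines, giving the difference with a confidence interval.

If the gap persists within the assay's working range, report that the substitutions have a cell-line-dependent effect under your culture conditions. It is then reasonable to investigate temperature, protein stability or host factors as the cause.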